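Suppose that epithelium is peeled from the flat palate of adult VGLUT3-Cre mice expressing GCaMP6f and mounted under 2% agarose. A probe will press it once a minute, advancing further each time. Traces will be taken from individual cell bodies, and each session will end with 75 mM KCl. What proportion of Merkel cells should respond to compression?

Dead cells might seem likely to spoil the estimate, but the closing KCl application shows which cells can still respond.

Notice instead that one marker settles identity. Wherever unexamined populations share a marker, they are classified along with its supposed owners. Some tumour cells in blood, for instance, carry the white-cell marker CD45, probably picked up from vesicles, and are discarded as white cells. Similarly, Atoh1-CreERT2 in palate can label mostly non-Merkel cells, whose own pressure responses are then misattributed.

This requires a substantial unwanted population among the objects measured. VGLUT3-Cre, however, is validated in this very tissue, where nearly all labelled cells contain the Merkel marker keratin 8. Restriction to clusters is needed only in gingiva.

Analyse the individual cells as planned, dividing compression responders by KCl responders. Expect roughly a fifth to respond, mostly with thresholds of 100–500 µm under a millimetre of agarose.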